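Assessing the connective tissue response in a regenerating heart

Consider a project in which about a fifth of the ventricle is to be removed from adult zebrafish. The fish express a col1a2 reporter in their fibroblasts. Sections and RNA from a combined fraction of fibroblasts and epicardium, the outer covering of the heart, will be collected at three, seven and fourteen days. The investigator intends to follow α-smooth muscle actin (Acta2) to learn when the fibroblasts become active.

An Acta2 time course would wrongly suggest that they never do. Although it is a standard activation marker in mammals, its RNA is not raised in the epicardial/fibroblast population of resected adult zebrafish hearts at any of these times. Non-vascular Acta2-positive cells are likewise no more numerous at three or seven days.

Two other measurements reveal the response. First, count reporter-positive cells at three and seven days, when they outnumber those in uninjured hearts. Do not substitute col1a2 RNA for the reporter, because the heart's inner lining also transcribes that gene. Second, measure the activation genes postnb and fn1a/b in the combined fraction, again against uninjured hearts. They rise strongly, and the rise should be attributed to fibroblasts and epicardium together.

To interpret Acta2 itself, co-stain a few uninjured and day-seven hearts for Acta2, the reporter and nuclei. Vessel walls confirm that the stain works but are excluded from counts. Call an Acta2-positive cell a fibroblast only with a supporting label, and base the activation time course on reporter counts, postnb and fn1a/b.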